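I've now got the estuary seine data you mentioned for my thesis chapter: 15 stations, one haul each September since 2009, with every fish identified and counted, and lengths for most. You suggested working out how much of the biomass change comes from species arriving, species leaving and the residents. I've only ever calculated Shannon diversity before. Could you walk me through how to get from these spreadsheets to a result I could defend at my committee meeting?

Start by converting counts to biomass, after which the partition is just addition and subtraction. Build one table of station, year, species, count and length, with consistent names. Estimate each fish's weight as a × length^b, using local or FishBase coefficients and checking units and length type (usually grams and centimetres). Give unmeasured fish their species' mean weight from that haul, or failing that, that year. Sum by species and haul, keeping empty hauls as zeros.

For each station and pair of years, arrivals are the biomass of species caught only in the later year, losses are that of species caught only in the earlier, and resident change is the difference for shared species. Arrivals minus losses plus resident change must equal the total change. For example, 200 g arriving, 50 g leaving and residents falling 400 g gives a 250 g decline. Do one station by hand first.

Compare each year with 2009, average across stations, and plot the three components with 95% intervals from 2,000 bootstrap resamples of whole stations. Check that other starting years agree.

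Your committee's main objection will be that one haul misses species, inflating arrivals and losses. To gauge this, randomly split each haul's fish into two halves and partition one against the other, both ways. This gives a zero-year baseline containing no real change. Compare years using those same halves, and see whether the components move away from it as the gap lengthens. Schooling can make this baseline understate noise, so check it against repeat hauls if possible.

Describe arrivals and losses as changes in the catch, and repeat the analysis averaging the first three and last three years. Also rerun it without the biggest schooling catches, and confirm that the net and method never changed.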